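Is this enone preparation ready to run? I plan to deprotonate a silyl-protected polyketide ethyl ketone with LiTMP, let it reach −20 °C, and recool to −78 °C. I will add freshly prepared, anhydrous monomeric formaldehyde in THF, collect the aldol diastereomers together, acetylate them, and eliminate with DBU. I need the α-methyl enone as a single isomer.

Water in the aldehyde would be most people's concern, but your anhydrous solution takes care of that.

You are asking mixed intermediates to give one compound, which can fail when they have competing products to choose between. In this sequence, enolization above −30 °C can leave about 25% Z alkene, probably by changing the proportions of adducts that eliminate differently. That is why people making E enones stop at −50 °C.

For this to matter, however, the alkene must have two possible geometries. Formaldehyde supplies a terminal carbon bearing two hydrogens, so your enone has no E or Z form. Both epimers at the new α-centre lose that centre and give the same compound.

Go ahead with the temperatures you have chosen. Keep the adducts together, acetylate, eliminate, and purify as usual after a pH 7 quench.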